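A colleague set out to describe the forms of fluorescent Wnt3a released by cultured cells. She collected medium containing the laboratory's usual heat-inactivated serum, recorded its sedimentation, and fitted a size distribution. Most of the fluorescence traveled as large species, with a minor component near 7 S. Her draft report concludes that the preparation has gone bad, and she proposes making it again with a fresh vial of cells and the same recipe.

Repeating the recipe will probably reproduce the profile. Her conclusion assumes that healthy serum-containing medium holds Wnt3a chiefly as the 7 S complex with afamin. Serum that has been held at 56 °C forms less of this complex, leaving large assemblies predominant. They represent about half of the fluorescence even when the carrier is intact.

A more useful repeat would vary the serum before culture. She should compare a single lot in three states: unheated, heated, and heated with purified afamin added. Each medium should be run without detergent or concentration, alongside a nonexpressing control, and each region expressed as a share of total c(s) area. Recovery at 7 S with added afamin would point to the serum treatment.

Nor does large size show that the preparation is spoiled. The assemblies appear to remain active, and the Frizzled8 cysteine-rich domain or, less effectively, sFRP2 can break them up. This rests mainly on tagged mouse Wnt3a, so she should measure reporter activity per unit of background-subtracted GFP before discarding anything. If she specifically needs carrier-bound Wnt, she should use unheated or supplemented serum.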